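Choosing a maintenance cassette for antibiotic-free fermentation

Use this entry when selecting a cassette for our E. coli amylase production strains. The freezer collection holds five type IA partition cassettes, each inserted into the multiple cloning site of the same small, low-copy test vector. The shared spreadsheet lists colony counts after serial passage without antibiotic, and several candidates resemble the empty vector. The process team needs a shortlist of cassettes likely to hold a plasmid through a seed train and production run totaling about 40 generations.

Do not shortlist from the existing counts. They may reflect both the benefit of partition and the harm done when ParB spreads from parS and silences vector genes. A strong cassette could rank last. Retest as follows.

1. Verify rapid loss of the empty vector in the production host. A stable baseline conceals differences between candidates.
2. Rebuild each insert in this order: lac operator, cloning site, full operon with promoter and accessory genes, parS, cloning site, lac operator. Choose symmetric, high-affinity operators, because tightly bound LacI forms the barrier. Terminators cannot replace them, and ParB may cross kilobases of spacer.
3. Position the origin, replication genes, marker and reporter beyond the operators, since anything between them remains exposed.
4. Carry lacIq on the vector. Operators without extra repressor are insufficient, and omitting it can leave a functional cassette looking no better than the empty control.
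5. Exclude IPTG, lactose and autoinduction media, because induction lifts LacI off the DNA. If a cassette requires IPTG for its own expression, titrate it from about 0.02 to 0.2 mM. Higher doses may weaken the barrier.
6. Include empty and cassette-bearing vectors both with and without lacIq, and determine copy number by qPCR. These controls help expose interference. They also matter because the design is not widely validated and its blocking action has only been inferred.
7. Sample three independent unselected cultures at 0, 20 and 40 generations. Calculate retention as plasmid-positive colonies over all colonies on nonselective agar. Confirm reporter calls by replica plating, since a silent reporter can mimic loss.
8. Rank the flanked, lacIq-bearing constructs by retention at generation 40 against their matched empty vector, because that interval corresponds to the process.

Confirm the leaders in the final production plasmid and medium, particularly if amylase expression uses a lac inducer.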